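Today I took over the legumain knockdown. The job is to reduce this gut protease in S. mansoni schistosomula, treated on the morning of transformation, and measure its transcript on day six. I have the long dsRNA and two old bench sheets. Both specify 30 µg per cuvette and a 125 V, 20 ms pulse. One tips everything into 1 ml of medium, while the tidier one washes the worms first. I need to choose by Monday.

These sheets describe different exposures. Tipping everything in leaves 30 µg/ml around the worms, and that soak probably does most of the work, with the young gut swallowing dsRNA almost at once. The tidy version would give me perhaps 0–15% knockdown. Even a tegument gene would fall by only half, whereas soaking without any pulse should lower either kind by over three quarters.

So I will simply put about 400 worms in 1 ml of Basch Medium 169 with 5% serum and 30 µg dsRNA, and leave them six days. I will amplify outside the dsRNA region so that leftover template cannot mask the drop.

Not every lab finds the same thing, so my first run will also include both old procedures and worms pulsed before receiving dsRNA, all four arms having irrelevant-dsRNA controls. If soaking matches the unwashed pulse, I can retire the cuvettes for this job. I will confirm the loss with an enzyme assay, and retest delivery if we move to siRNA or older worms.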